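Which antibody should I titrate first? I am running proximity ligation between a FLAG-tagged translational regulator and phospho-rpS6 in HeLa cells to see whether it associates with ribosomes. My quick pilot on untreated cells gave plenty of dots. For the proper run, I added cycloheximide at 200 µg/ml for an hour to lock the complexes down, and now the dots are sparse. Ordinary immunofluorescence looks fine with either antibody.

Best answer: Dots form where both epitopes are close together at fixation, and a regulator can leave stalled ribosomes before then. Your long, strong treatment can lower the signal, as can emetine, alongside eIF2α phosphorylation that signals arrested initiation. Before titrating anything, compare vehicle with 100 µg/ml cycloheximide for 15 minutes at 37 °C, fixing straight afterward. Blot matching wells for phosphorylated and total eIF2α. Use the pulse if dots and phosphorylation both stay near vehicle levels, and otherwise cut it back or skip it. Do check, because this advice comes from a single protein.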